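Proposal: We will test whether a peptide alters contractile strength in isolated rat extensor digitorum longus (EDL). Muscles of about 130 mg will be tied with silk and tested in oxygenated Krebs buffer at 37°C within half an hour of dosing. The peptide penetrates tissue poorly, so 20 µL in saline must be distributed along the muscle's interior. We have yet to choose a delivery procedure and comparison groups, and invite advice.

Review: Any such delivery sends an instrument through the very structure whose performance you will measure, with no time for repair. Where a structure works through long, continuous units, a narrow wound can cost much more than its width suggests, because a unit broken at one point may fail along its whole length.

Here the units are muscle fibers. In the EDL they lie slightly obliquely and span less than half the muscle, so a lengthwise needle track probably disables many in succession. That explanation is untested, but the weakness is real, and against untouched controls you would attribute it to your peptide.

Two lengthwise passes of a 30G needle, delivering 10 µL each, are workable if you budget for losing about 30% of maximal specific force. The needle's cross-section suggests only a few percent, yet dry passes produce the full loss, and the saline adds nothing detectable. The figure rests on limited evidence, so measure your own.

Please add a pilot with untreated, needle-only and saline groups, matched for handling time. The first two give the cost of puncture, and the last two give the cost of fluid. Test at 100–200 Hz, since twitches and 60 Hz contractions can miss the damage. Then fix the number, length and direction of passes, and judge the peptide against muscles given saline in exactly that way.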